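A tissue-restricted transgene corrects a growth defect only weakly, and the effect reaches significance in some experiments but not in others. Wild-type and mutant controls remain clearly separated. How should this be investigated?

The likeliest explanation is a real but small rescue, tested with too little power. Well-separated controls show that the assay detects large differences, but a partial effect will drift in and out of significance. Plot each experiment's effect as a fraction of the gap between mutant and wild type, with confidence intervals, then analyze them together with experiment as a blocking factor. If the estimates really disagree, check staging, food and density.

Weak rescue most often reflects low, mosaic or mistimed expression. The quickest test is to measure a tagged product and size in the same mutant individuals. If stronger expressers grow better, use a stable insertion or a stronger promoter active throughout growth. Include the same coding sequence under its native promoter, since poor rescue there points to the construct or its dose.

If expression is good and the native construct works, the gene may be needed in several tissues. Compare a ubiquitous driver with candidate tissues singly and together. A small effect could also come from leakage into the relevant tissue, so confirm it with a second promoter.

For the next round, measure three independent lines blind against non-transgenic siblings, fixing the sample size beforehand from the pooled effect. If rescue stays partial, use tissue-specific depletion to ask whether that tissue is necessary.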